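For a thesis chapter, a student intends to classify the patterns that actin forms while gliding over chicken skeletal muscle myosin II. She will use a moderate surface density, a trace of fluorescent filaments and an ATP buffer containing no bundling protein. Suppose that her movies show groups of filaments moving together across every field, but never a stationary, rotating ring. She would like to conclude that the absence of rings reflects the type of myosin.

Question 1. When can an absence of rings give a false impression of a motor?

It can do so when a fast plant myosin that drives curved gliding is given too much actin. Chara corallina myosin XI makes stable rings in roughly ten minutes near 15 filaments/µm². With five times as much actin on the surface, it mostly makes streams, and scattered rings take about half an hour. Such a chamber should be repeated at lower density.

Question 2. Which detail decides whether that concern applies to her movies?

The deciding detail is her use of skeletal muscle myosin II with nothing to bundle the filaments. Under those conditions, this motor produces moving clusters instead of rings even when the surface is only moderately covered. Her travelling groups would be just that pattern.

Question 3. Should she adjust the actin before writing her conclusion?

No, because nothing here points to overloading. She should classify the patterns as moving clusters, state her assay conditions, and attribute the lack of rings to the myosin.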